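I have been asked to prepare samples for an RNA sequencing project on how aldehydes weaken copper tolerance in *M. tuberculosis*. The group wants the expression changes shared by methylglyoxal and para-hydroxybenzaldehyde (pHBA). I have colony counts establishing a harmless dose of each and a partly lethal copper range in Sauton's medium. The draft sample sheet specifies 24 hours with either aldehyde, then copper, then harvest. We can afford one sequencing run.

The overlap will only mean something if both sets of cells are actually sensitized, and I doubt this sheet achieves that. A day's head start suits pHBA. Methylglyoxal sensitizes when it arrives with copper, and given beforehand it can leave more survivors than copper alone. I could end up sequencing protected cells and describing their response as vulnerability. Moving everything to simultaneous addition would not help, since pHBA then appears protective.

So I need survival counts first. I'll test each aldehyde both 24 hours before copper and together with it, at several copper doses. Each schedule gets untreated, copper-only and aldehyde-only wells with equal time in medium. After ten days I'll plate and calculate:

I = log10(combination / aldehyde only) − log10(copper only / untreated).

Only conditions giving negative I in independent experiments go forward as sensitized, each with its own RNA controls. The protective effects are poorly quantified, so this pilot also checks whether they occur in our strain. I expect the final sheet to need two schedules.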